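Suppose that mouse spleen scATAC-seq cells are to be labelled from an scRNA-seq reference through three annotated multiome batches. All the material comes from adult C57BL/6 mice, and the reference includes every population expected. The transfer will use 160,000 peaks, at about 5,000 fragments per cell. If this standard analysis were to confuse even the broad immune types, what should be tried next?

Most analysts would first blame an incomplete reference, but this one covers all the expected populations. More telling is that the features far outnumber the observations made on each cell. Two similar objects, sampled so lightly, share few detected features, and their likeness may emerge only when related features are combined.

Here two B cells will show largely different peaks by chance alone. If that is scrambling the labels, one might wrongly decide that chromatin distinguishes splenic lineages poorly.

In healthy human marrow, gene activity scores can transfer labels more accurately than peaks, although a bridge makes gene-level features unnecessary. The probable reason is that denser counts more than repay the loss of distal enhancers. For mouse spleen this is only a suspicion, and it should be tested next.

Retain the bridge, and rebuild both its ATAC matrix and the query's by counting fragments over each gene body plus 2 kb upstream, normalized alike. Map reference and multiome labels to common categories. Let each batch serve as the bridge while the other two are predicted from ATAC alone, once with each input. Average the per-type misclassification rates, and adopt gene activity if that balanced error is lower.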